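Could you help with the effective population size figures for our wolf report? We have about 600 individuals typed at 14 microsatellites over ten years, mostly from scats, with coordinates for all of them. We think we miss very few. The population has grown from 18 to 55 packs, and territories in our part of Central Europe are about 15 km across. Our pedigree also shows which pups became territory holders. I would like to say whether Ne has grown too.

The choice to watch is how far apart two close relatives can be before you keep both. Pups at home need thinning, and because sibship Ne rises as siblings become rarer, a generous distance looks harmless. With almost everyone genotyped, though, extending it from 10 to 25 km can take around two fifths off the estimate. I would proceed as follows.

1. Make two five-year datasets, each covering about a generation.
2. Use your allele frequencies to simulate known relationships, and pick a relatedness value that identifies first-degree kin, for example 0.45.
3. Where such kin lie within 15 km, retain only one of the pair.
4. Analyse each dataset by full likelihood in COLONY, with the mating system your pedigree supports. Keep the sample on the same order as Ne.
5. Rerun at 5, 10 and 25 km, tabulating estimates and sample sizes. Add random subsets of the same sizes. The drop at wide distances rests on limited evidence, and these runs help show whether smaller samples cause it in your data.
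6. From the pedigree, compute Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults. For animals whose lives are complete, count offspring that established territories, and take the mean as k and the variance as V. Use each period's last years as the comparison, since they dominate a growing sample. Pack number is a rough fallback.
7. Choose the distance that follows this benchmark in both periods, and judge growth at that one distance. Switching cutoffs could manufacture a trend.
8. Obtain linkage disequilibrium estimates within local genetic groups, no larger in radius than twice local mean dispersal. If FST is under about 0.2, add them and check for rough agreement with COLONY. Pooling structured groups can give a value several times too small.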